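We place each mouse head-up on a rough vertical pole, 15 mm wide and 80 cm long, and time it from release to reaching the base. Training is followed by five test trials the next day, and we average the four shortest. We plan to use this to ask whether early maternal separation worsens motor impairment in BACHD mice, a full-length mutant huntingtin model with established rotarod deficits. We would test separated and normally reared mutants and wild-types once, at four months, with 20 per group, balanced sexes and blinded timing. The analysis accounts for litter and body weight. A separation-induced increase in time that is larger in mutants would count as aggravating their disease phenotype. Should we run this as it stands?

The four groups provide the right comparison for an interaction between genotype and rearing. Body weight is an obvious concern in BACHD mice, but the analysis includes it, along with litter. Sex balance and blinding are also covered, and a single test is adequate for a claim restricted to four months.

The apparatus and timing rule need more thought. The rough surface provides grip, but it also lets a mouse cling comfortably without moving. The height encourages descent, but can also provoke freezing. Time from release to the base therefore combines hesitation, turning, pauses and actual climbing. Training and dropping the slowest trial reduce occasional hesitation, but cannot remove a consistent reluctance to move. Keeping the shortest trials could even favor slides, making poor grip look like good performance.

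Would reluctance cancel out in the comparison? It would if separation affected it equally in both genotypes. However, maternal separation can alter responses to handling and threat, and mutant huntingtin affects emotional and motivational circuits as well as motor ones. Separated mutants might therefore wait longer at the top and then descend just as competently as other mutants. On a task lasting seconds, a brief extra pause could produce exactly the proposed interaction. The established rotarod deficit shows that the model is impaired, but cannot identify the cause of an additional delay. Such a delay might be interesting, yet it would not establish worse motor function.

I would therefore keep the cohort and design, but revise the measurement before running it. Film the trials and score initial hesitation, turning, pauses and active descent separately, with slides and falls counted as failures. Add one motor measure less dependent on willingness to descend, such as gait analysis adjusted for speed. Claim aggravated motor impairment only if the interaction appears in movement itself and is supported by that second measure.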